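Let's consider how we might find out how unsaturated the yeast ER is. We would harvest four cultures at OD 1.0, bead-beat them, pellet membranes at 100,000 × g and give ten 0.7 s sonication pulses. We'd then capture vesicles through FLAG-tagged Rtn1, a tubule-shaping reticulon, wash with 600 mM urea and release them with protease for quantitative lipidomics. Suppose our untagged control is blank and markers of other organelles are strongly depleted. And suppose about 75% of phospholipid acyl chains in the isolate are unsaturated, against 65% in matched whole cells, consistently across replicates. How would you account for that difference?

We first note that whole cells average all their membranes, including the plasma membrane, whose phospholipids tend to be more saturated. Our blank control and depleted markers indicate that we have largely removed those other contributions.

We might wonder whether Rtn1 selects tubules with unusual lipids. For that to explain the gap, tubules would need to be roughly ten percentage points more unsaturated than the ER overall. However, the ER is one continuous, fluid bilayer, in which phospholipids diffuse between tubules and sheets within seconds, and curvature at the scale of a tubule sorts ordinary phospholipids only weakly. We would therefore expect another general ER bait to give much the same figure.

The direction also fits the biology. The ER houses the desaturase Ole1 and maintains a loosely packed bilayer suited to protein insertion, while sorting and acyl chain remodelling make later secretory membranes more saturated. We conclude that the ER really is more unsaturated than the cellular average, with about 75% of its phospholipid chains unsaturated against 65% overall.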